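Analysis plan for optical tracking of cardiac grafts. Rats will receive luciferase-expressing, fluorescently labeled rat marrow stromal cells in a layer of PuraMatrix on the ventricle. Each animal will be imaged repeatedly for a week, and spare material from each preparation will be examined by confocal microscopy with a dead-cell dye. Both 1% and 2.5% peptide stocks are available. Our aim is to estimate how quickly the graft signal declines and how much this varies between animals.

**Eligible preparations.** Only grafts made with unneutralized peptide will enter the analysis. Although adjusting to pH 7 looks gentler, NaOH aggregates the peptide and increases early cell death. Dispersing the aggregates by sonication recovers viability, but the product is largely lost from the heart in the first hour. Either route would produce a weak signal that we might wrongly attribute to graft biology. We will accept pH 4–5 after mixing, which these cells normally tolerate for an hour.

**Formulation.** Final peptide will be fixed within 0.8–1.0%, avoiding both poor hold below that range and cell injury at 1.2% or higher. We will use the 2.5% stock. The 1% stock would need dry sucrose and an untested four-to-one mixing ratio that supplies less salt and buffer.

1. The operator will thin the untreated stock by sonication.
2. The required amount will be calculated as final volume × target concentration ÷ stock concentration. An 80 µL graft at 1.0% takes 32 µL.
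3. Concentrated sucrose will bring this to 40 µL at about 10% sucrose, in this case using 8 µL of a 50% solution.
4. About one million cells will be taken up in 40 µL of Hanks' balanced salt solution.
5. After cardiac exposure, the portions will be gently mixed to start gelation and applied in drops within twenty minutes.

**Qualification.** Because our modified line could be more sensitive to acid, confocal dead-cell fractions at several concentrations will be compared with saline at 10 and 60 minutes. A 20 µL sample must stay on an upright slide for five minutes. Since glass can give false reassurance, pilot hearts must also retain fluorescent cells an hour after chest closure.

**Analysis.** We will model log signal over time with animal-specific intercepts and slopes. Absolute one-hour signals will also be reported, because normalizing to them would conceal early loss.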